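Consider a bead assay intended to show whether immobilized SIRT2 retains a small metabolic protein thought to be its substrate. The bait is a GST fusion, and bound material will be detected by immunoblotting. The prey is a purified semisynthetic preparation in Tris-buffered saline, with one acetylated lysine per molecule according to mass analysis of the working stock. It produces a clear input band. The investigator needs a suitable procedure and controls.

An ordinary binding assay is appropriate. Extra preparation becomes necessary when prey comes from cells whose own deacylases have already removed the group that the bait recognizes. Such cultures are treated with an inhibitor, typically nicotinamide for sirtuins, ahead of lysis. Here the protein going into the tube is known to carry its acetyl group, and no cellular enzymes accompany it. It can be used as supplied.

Distribute equal amounts of SIRT2 resin among several tubes and add increasing concentrations of prey in cold buffered saline with a little nonionic detergent. Prepare a matching series on GST resin. Omit NAD⁺, which would allow the bait to convert the prey to product. After mixing at 4°C, wash every tube identically, elute, and run the samples beside a known fraction of the input.

Retention above the GST background indicates direct binding. An empty lane means that no stable complex was detected under these conditions, although a short-lived one could have washed away. Catalysis is tested in a separate reaction containing NAD⁺.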